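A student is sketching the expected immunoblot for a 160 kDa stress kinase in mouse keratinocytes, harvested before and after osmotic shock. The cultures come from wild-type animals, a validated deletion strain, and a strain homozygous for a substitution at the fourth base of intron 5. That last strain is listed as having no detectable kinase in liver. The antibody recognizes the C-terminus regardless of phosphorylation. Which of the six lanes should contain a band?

Band intensity reflects protein carrying the epitope, which comes from correctly spliced messages plus those that skip an exon in frame. A fourth-base substitution preserves every coding exon and may only weaken the donor, so neither contribution must be zero. Both can vary with cell type, so an undetectable sum in liver can be visible in keratinocytes. Neither requires osmotic shock.

The student should therefore draw four bands, two in wild type and two possibly fainter ones in the substitution strain. Running all six samples together tests this, with blank deletion lanes identifying any matching mutant band as residual kinase.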